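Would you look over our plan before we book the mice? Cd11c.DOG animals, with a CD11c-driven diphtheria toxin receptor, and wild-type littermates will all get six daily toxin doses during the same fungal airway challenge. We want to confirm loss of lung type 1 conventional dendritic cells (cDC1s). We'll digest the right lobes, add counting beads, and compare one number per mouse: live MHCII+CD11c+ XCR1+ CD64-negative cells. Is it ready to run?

The usual concern is that toxin might affect the lung regardless of the receptor, but your wild types receive it too.

Resting a depletion check on a single count does resemble a known trap. If the count merges populations heading in different directions, their changes cancel. With this regimen, CD64+ inflammatory dendritic cells expand as conventional ones disappear, so broad MHCII+CD11c+ or CD11b+ totals can stay level despite effective depletion.

That cancellation requires the expanding cells to be inside the gate being counted. Yours takes only XCR1+, CD64-negative cells, so it already isolates the subset you care about. However numerous the inflammatory cells become, they cannot replace missing cDC1s in that number.

Run it as written. Convert events to absolute counts with your beads, and report cDC1 depletion as 1 − (mean transgenic count / mean wild-type count).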